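When a treatment injures the material being tested, general failure can be mistaken for selective inhibition. Two things I read today show this.

Immature Arabidopsis embryos are given yucasin, which blocks synthesis of the hormone auxin, to see whether they need it to generate new embryos. Treated straight after dissection, they can all die, though nobody knows why. The empty plate overstates their need for auxin.

Reserpine is used to block bacterial pumps that expel antibiotics. In Mycoplasma hyopneumoniae, the dose borrowed from related species inhibits growth by itself, resembling restored antibiotic sensitivity. Both assays count "nothing grew" as success, whatever the reason.

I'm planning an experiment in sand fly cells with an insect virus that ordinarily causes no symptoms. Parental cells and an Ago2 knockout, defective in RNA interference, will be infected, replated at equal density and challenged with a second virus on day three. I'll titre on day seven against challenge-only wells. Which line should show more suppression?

My assay also rewards a failure to grow, and my confidence in the treatment is borrowed from hardier cells. The first infection corresponds to the inhibitor, and challenger yield to the embryos or bacterial growth. If the knockout sickens, it could show more suppression than its parent, even if true exclusion depends on Ago2.

That is a guess for sand flies, but it has a precedent. Acute infection with a usually harmless insect-specific flavivirus can devastate mosquito cells lacking RNA interference, which probably accounts for their striking apparent exclusion. Replating can't prevent later damage, and challenge-only wells can't reveal it.

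I'll carry both lines to day seven with the first virus alone, photograph them and calculate MTT viability as 100 × infected / mock within each line. If deeper suppression comes with poorer viability, I'll record probable cell damage and leave open whether Ago2 is needed.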